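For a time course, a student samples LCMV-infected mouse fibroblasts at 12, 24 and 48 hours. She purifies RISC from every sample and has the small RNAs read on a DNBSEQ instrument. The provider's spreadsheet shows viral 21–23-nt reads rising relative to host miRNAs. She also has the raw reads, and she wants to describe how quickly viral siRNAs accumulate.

1. What else could be rising?

LCMV 5′-end fragments carrying a non-templated G could be. Apparently made without Dicer, they survive RISC purification and spill from 20 nt into her window, whichever sequencer reads them.

2. How can she tell?

She should align with soft clipping, include clipped bases in lengths, and flag terminal reads with the extra 5′ G. She then plots flagged and unflagged 21–23-nt reads separately per million miRNA reads.

3. Why not simply mask the termini?

Likely siRNAs concentrate there too, so masking would discard the signal she wants.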